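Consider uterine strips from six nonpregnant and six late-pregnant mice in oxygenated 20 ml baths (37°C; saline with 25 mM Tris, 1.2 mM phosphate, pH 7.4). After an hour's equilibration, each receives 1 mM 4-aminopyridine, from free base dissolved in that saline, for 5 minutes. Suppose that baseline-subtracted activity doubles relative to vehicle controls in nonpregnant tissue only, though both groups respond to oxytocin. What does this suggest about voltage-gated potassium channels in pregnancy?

4-Aminopyridine blocks many voltage-gated potassium channels, so it increases contraction where those channels are restraining excitability. The free base also takes up protons, which could affect contraction by raising pH. However, 1 mM base against 25 mM Tris raises pH by only about 0.1 unit or less. That shift is the same for both groups and is very unlikely to double activity in just one.

The oxytocin response shows that pregnant strips can still increase their activity. The result therefore suggests that 4-aminopyridine-sensitive channels restrain the nonpregnant uterus and that this restraint is largely lost by late pregnancy, whether through fewer channels, reduced channel activity or other currents taking over.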